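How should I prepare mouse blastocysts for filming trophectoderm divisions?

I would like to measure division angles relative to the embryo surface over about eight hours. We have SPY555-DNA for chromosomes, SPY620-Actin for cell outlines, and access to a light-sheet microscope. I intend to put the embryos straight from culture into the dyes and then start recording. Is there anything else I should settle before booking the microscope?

Best answer: Find out whether intact staining gives enough signal. In mouse zygotes, this mix is said to label far more strongly after the zona pellucida is removed with acid Tyrode's. That is a reason to check blastocysts, but they may behave differently. Embryos collected two days after fertilization can be stained for 1 hour and followed through the fifth cleavage, apparently without removal.

If chromosomes or outlines are hard to follow, divide siblings into two groups of about 10. Expose one briefly to acid Tyrode's and rinse promptly in KSOM. Stain both together, taking the zygote recipe as a starting point: 500 µl KSOM, DNA dye at 1:1,000, actin dye at 1:2,000, 1.5 hours, 37°C, 5% CO2. Image under oil with each dye at 1:1,500.

Compare each channel's background-subtracted intensity at matched stages, using common settings that leave the brighter group unsaturated. Check divisions and expansion too, including unstained embryos of both preparations.

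Switch only if you get a clear, needed gain with unchanged development, and then set exposures on stripped blastocysts. Otherwise, film them intact.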